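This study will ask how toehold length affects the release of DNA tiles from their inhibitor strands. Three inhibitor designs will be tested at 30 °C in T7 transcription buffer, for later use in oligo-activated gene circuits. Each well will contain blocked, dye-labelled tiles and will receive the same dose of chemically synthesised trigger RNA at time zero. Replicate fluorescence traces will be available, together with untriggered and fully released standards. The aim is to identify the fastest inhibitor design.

Each trace will be converted to fraction released by subtracting the untriggered standard and dividing by the difference between the two standards. The primary outcome will be the time to half release, interpolated between neighbouring readings. Onset delay will also be reported. Wells that never reach half release will be listed as exceeding the run length. Final fluorescence will not be used for ranking, because reactions of different speeds can share a plateau.

Promoter layout affects such timings when the trigger is transcribed from an oligo-completed T7 promoter. With the nick at −12 and a temperature of 30 °C, breaking the non-template strand roughly doubles the response time relative to breaking the template strand. In this study the RNA is supplied ready-made, and nothing is transcribed. Nick placement therefore cannot contribute, and no promoter comparison or adjustment is needed.

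Half-times will be compared directly across the three designs, with the spread among replicates shown. The design with the shortest half-time will be taken forward.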